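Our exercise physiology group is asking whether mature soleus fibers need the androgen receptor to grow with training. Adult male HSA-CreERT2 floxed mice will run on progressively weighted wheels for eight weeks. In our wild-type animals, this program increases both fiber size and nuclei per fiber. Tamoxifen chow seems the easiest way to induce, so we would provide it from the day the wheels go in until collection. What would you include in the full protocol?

The most important change is to complete induction before any mouse gets a wheel. Your rising nuclear counts indicate that training recruits satellite cells. As these differentiate, they activate the skeletal actin promoter, and the chow could remove the receptor from them as well, probably before they join a fiber. Poor growth might then reflect faulty progenitors even if mature fibers manage well without the receptor.

Start with five daily tamoxifen doses on days −18 to −14, with wheel access on day 0. Treat Cre-negative controls identically, and use ordinary chow with no further doses through collection. The two-week gap is a cautious guess, and a lingering protein would call for longer.

Confirm the knockout in sedentary animals and determine e, the fraction of myonuclei initially recombined. Trained muscle is unsuitable for this, because progenitors, new myonuclei and infiltrating cells can all supply transcript.

Next, measure what fusion brings back. Use in situ hybridization to locate receptor transcript inside trained fibers. Count nuclei per fiber in sedentary (N0) and trained (N1) soleus, and calculate the unrecombined share as 1 − e × N0/N1. If e were 0.9 and nuclei rose by a fifth, that share would be a quarter. Substantial re-expression makes normal growth inconclusive.

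The concern rests on limited, indirect evidence from surgical overload, and findings vary among labs, so check it in your runners. Around days 3–7, test sorted myogenic cells, including differentiating ones, for recombination. Extend the washout if it exceeds that in vehicle controls.

Use cross-sectional area as the growth endpoint, because a heavier muscle need not have larger fibers. Look for new fibers with embryonic myosin near day 7, before the marker fades.

If added nuclei could hide an effect, keep a separate cohort on tamoxifen, labeled as deletion in both fibers and differentiating progenitors, and compare it with a Pax7-CreERT2 cohort.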